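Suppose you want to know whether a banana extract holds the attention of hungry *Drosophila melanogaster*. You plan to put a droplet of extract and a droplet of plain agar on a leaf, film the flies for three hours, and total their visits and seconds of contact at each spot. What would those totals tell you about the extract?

The usual approach compares bait with a single blank, which assumes that any blank would give the same answer. Consider how the totals arise. Contact time equals the number of visits multiplied by their mean length, and either can rise at a droplet containing no food. The bait-to-blank ratio therefore depends on the blank's own appeal.

In laboratory leaf assays, starved *D. suzukii* females give plain agar at least five times the visits that water gets, and more than ten times the contact. Real food can fail to stand out against it. Whether *D. melanogaster* does likewise is an open question, so measure it.

Three materials give three pairings: extract with agar, extract with water, and agar with water. Run about eight arenas of each, using equal volumes and replenishing the water so that it never dries. Don't subtract one pairing from another, because a droplet's visits can depend on its neighbor.

If the blanks perform alike, keep replenished water. If agar outdraws water and alters your conclusion about the extract, report both comparisons.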